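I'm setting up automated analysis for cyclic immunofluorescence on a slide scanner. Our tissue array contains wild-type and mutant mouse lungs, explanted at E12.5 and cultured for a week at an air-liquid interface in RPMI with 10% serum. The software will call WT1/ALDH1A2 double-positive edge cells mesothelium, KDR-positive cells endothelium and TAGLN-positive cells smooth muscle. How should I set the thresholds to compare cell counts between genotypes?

In lungs cultured this long, a marker can stop reporting its cell type even in wild-type tissue, whichever instrument reads it. Expect trouble from WT1, ALDH1A2 and KDR. Lowering thresholds until a rim appears would merely manufacture a mesothelial class.

Settle the classes first. Add EMCN for endothelium, retain TAGLN, and consider ACTA2 and, for matrix, POSTN. Those four tend to preserve their in vivo distribution.

Next, put uncultured E14.5 sections through the same cycles as several independent wild-type explants. If the uncultured tissue stains properly and the explants do not, culture is the likely explanation. Inspect these images yourself, since the failures are not well characterized, and set thresholds only for markers with reproducible, correctly placed signal.

Leave the mesothelial class switched off unless it passes that inspection. The software should export "not assessable" instead of zero, with no perimeter coverage even for the air-facing edge. An unlabelled edge establishes neither cell loss nor a mutant phenotype.

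Before comparing genotypes, run coded wild-type explants through the pipeline and amend any rule that flags them.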